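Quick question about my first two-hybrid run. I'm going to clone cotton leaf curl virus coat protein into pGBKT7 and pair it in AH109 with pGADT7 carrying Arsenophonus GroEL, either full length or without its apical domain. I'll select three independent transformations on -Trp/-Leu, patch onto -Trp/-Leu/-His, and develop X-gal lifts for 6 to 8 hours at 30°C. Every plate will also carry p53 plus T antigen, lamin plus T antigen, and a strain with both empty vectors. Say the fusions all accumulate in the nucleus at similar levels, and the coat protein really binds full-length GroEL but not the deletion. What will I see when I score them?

Your -Trp/-Leu plates select only for the two plasmids, so every combination should grow there. Growth without histidine and blue color require reporter activation. Since all your fusions reach the nucleus at similar levels, binding to full-length GroEL should bring the Gal4 domains together, while the deletion should leave them apart.

One thing to consider is whether a fusion could activate the reporters alone, which the lamin and empty-vector strains don't test. However, your deletion pairing contains the same coat protein bait, so a self-activating bait would make that patch positive too. A negative deletion patch therefore largely clears the bait. Full-length GroEL would have to reach the reporter promoters without the coat protein, and do so only when its apical domain was present. That is unlikely for a bacterial chaperonin, although pairing it with empty pGBKT7 would settle the point formally.

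You might also see slight background growth from leaky HIS3 expression or histidine carried over in a heavy patch. In AH109 this is usually a faint haze, well short of sustained growth, and it would not turn on lacZ. Light patches should keep the distinction clear. Take your lifts from the -Trp/-Leu plates so that the negatives supply enough cells for a fair comparison.

You should see coat protein plus full-length GroEL grow on -Trp/-Leu/-His within roughly three to five days and turn blue on the lift, in all three transformations. The blue may be fairly pale, since AH109's lacZ reporter is modest in strength. Coat protein plus the apical deletion should show little or no growth without histidine and remain white, like lamin plus T antigen and the empty vectors. The p53 plus T antigen control should grow strongly and turn blue, probably sooner than your test pair.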